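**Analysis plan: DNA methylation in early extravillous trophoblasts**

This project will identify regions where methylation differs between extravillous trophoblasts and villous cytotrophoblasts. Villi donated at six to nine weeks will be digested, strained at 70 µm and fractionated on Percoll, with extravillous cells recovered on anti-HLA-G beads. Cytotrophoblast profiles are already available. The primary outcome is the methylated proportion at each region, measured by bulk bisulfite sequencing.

Extracting the entire eluate would report a mixture of extravillous and syncytial methylation as extravillous alone. Weakly HLA-G-positive syncytiotrophoblast fragments can be retained during selection, each contributing roughly 5–15 nuclei.

We will therefore examine every eluate by bright field and Hoechst fluorescence, then withdraw the large multinucleated bodies by micropipette, leaving the small mononucleated cells. Lysis will proceed when a recount finds no fragments among 600 objects. Because the effect on methylation estimates is uncertain, we will also profile the removed material and flag regions sensitive to residual carryover.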